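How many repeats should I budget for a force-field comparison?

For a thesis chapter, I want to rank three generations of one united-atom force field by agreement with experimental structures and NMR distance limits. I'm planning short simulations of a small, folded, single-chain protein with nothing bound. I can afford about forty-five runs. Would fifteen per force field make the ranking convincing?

Spend them on five unlike proteins, three force fields and three seeds, with everything else matched. Fifteen repeats sharpen the answer for one protein while revealing nothing about the next. In short GROMOS comparisons, both protein and seed matter more than the version. If yours is another family, I'd bet on similar behaviour, and this design lets you check.

Compare versions protein by protein on RMSD, hydrogen bonding, exposed area, secondary structure and NOEs. Winning one often means losing another. Should the order shuffle between proteins, my first try would be a bigger set and a mixed model, with version fixed and protein and nested replicate random.

Score NOEs both separately and across combined repeats, since separate scoring exaggerates violations when conformations differ. Use ⟨r^−3⟩^(−1/3) for each proton distance, total the overshoots, and divide by all reported NOEs. If one ring dominates and its hydrogens look interchanged, I'd suspect the assignment first. Report an additional ambiguous, pseudoatom-corrected score for every version, remembering that looser limits can also conceal a badly placed ring.

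Run the five proteins, and name a tentative winner only if it leads across proteins and metrics.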